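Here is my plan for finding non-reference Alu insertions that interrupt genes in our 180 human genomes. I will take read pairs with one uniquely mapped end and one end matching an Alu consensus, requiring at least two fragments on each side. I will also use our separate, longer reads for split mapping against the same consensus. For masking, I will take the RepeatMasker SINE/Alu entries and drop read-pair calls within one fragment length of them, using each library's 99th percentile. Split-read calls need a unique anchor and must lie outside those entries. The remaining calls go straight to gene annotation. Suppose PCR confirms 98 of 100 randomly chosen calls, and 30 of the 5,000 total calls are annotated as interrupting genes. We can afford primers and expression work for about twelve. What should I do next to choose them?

Your 30 calls are only 0.6% of the catalogue, so a random hundred would more likely than not contain none of them. The PCR result shows that the pipeline works well overall, and it makes widespread chimeras or mismapping unlikely. But a 2% error rate still means roughly a hundred false calls, which is more than enough to supply your whole shortlist.

Is there a reason for errors to collect there? Genes with their introns cover well over a third of the genome, so I take your 30 to be hits in exons, probably coding ones. Selection removes many real insertions from those positions, whereas it does nothing to artefacts. The false fraction among apparent gene disruptions could therefore be far higher than 2%.

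Your mask handles the obvious artefact, reads from a neighbouring reference Alu. However, SVA elements contain Alu-like sequence, and Alu itself derives from 7SL RNA. RepeatMasker lists both outside SINE/Alu, so their reference copies can match your consensus and escape the mask. Requiring support on both sides helps, but reads can flank a reference copy too. Position is a further weakness, because read pairs locate an insertion only to an interval. A real intronic Alu can be assigned to the adjacent exon and still pass a PCR test for presence.

If you ranked these calls by biological interest now, you could spend much of your budget measuring expression of intact genes. Ranking by carrier count could make that worse, since a reference artefact recurs across genomes. I cannot say how many are wrong, but I would not be surprised by half.

Before ordering primers, review all 30 against the full repeat annotation and assemble their junctions from your reads, looking for an exonic breakpoint, a poly(A) tail and a target-site duplication. Choose up to twelve from those that hold up, even if that leaves places unfilled. Then confirm each by PCR and junction sequencing in a carrier before starting its expression work.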